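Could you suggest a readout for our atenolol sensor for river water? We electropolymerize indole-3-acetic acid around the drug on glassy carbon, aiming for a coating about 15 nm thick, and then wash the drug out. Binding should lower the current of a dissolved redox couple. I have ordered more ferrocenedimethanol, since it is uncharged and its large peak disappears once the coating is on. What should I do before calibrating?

Start with ferricyanide instead. A fresh coating can block any of the usual probes, but washing out the drug leaves it thinner and more porous. Ferrocenedimethanol may then react almost freely whether or not atenolol is bound. You need a probe that the emptied film still hinders.

1. Make imprinted and drug-free films identically, recording peaks before and after coating.
2. Try extracting for 30 minutes in stirred 0.1 M NaOH.
3. Measure the differential pulse peak, I₀, in 10 mM ferricyanide in pH 7.4 phosphate buffer. It should recover substantially while staying clearly below the bare value. Complete recovery suggests film damage or an unsuitable probe.
4. Rinse with a fixed water volume, stir in probe-free sample for about 30 minutes, rinse identically and measure I.
5. Choose conditions by S = (I₀ − I)/I₀ and its margin over the control.
6. Calibrate both film types against log concentration, using fresh films, and check blanks, related drugs and spiked river water.

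Evidence for this probe preference is narrow, so confirm it for atenolol by taking both probes through these steps.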